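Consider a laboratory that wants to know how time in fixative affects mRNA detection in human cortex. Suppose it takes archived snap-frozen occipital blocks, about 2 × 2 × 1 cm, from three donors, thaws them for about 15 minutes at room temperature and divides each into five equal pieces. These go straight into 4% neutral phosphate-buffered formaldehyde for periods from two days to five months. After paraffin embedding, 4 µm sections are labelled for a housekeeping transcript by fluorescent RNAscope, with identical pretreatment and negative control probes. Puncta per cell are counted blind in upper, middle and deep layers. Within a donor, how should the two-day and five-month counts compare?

We first ask what differs between the pieces. Freezing and thawing can damage cells and allow some RNA degradation, but 15 minutes is brief, and all five pieces share that history, along with the donor's post-mortem interval. This may lower the starting count, but it should not create a difference between fixation times. Two days is also enough to fix pieces of this size, and sampling the same layers keeps the cell populations comparable.

What remains is time in formaldehyde. Over months, crosslinks accumulate, bases become chemically modified and RNA fragments, leaving fewer targets accessible to the paired probes. Because we apply identical pretreatment, the long-fixed pieces receive no extra unmasking to compensate. The negative probes let us distinguish true puncta from background.

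We therefore expect substantially fewer puncta per cell at five months than at two days, in all three layers of each donor. The size of the fall must be measured, and it reflects lost detectability, since the pieces began with similar expression.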